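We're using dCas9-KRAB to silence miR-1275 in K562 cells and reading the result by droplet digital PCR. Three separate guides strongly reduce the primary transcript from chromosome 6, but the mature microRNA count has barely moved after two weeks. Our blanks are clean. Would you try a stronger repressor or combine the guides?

I'd first check the source, because silencing one locus leaves any others running. Like miR-4466, miR-1275 also matches transcribed ribosomal repeats, which older references largely exclude. Query a complete human assembly with just the mature sequence to list candidates. Transcription there doesn't prove they supply your RNA, and reports disagree, so delete the annotated hairpin and compare mature counts in sequence-verified clones and parental cells. If the signal vanishes, improving repression is worthwhile. If it persists above a synthetic RNA blank lacking the target, stronger repression at chromosome 6 won't remove that remainder.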